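Skimming the solubility figures, I would have called a drug kneaded and dried with cellulose a fast-release formulation. It is highly soluble and barely crystalline, yet can emerge more slowly than from a plain powder blend, probably because it must still escape the cellulose.

Likewise, cytomegalovirus can bind cells normally on ice despite an inhibitor that reduces the particles retained in the warm. Cold binding possibly captures only the first loose contact. Both measurements stop short of a harder requirement.

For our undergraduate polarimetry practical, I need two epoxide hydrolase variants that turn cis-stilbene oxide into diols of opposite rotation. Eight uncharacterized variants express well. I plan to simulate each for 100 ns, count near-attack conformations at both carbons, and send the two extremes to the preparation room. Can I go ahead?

Water poised beside a carbon resembles the loosely attached virus, with bond formation still to come. Both carbons bear phenyl rings, whose clashes and orbital alignment apparently decide matters only at the transition state. On such substrates, counts can be as poor as coin tosses, erring either way, so my supposed opposites might rotate light in the same direction.

I'll instead compare both transition states for all eight in density functional theory clusters of 300–350 atoms. Once the calculation reproduces known variants of each preference, I'll pick two with large energy gaps of opposite sign and barriers low enough for an afternoon's class.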